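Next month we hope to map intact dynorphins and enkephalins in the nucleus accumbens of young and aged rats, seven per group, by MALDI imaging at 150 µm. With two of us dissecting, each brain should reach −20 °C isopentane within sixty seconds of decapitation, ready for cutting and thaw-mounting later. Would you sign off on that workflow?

Rapid freezing is the customary approach, but even at sixty seconds your workflow leaves many intact dynorphins and enkephalins at a half to a sixth of their heat-stabilized signal. Some peptides become undetectable, while fragments grow stronger, probably through postmortem cleavage by peptidases.

Heating improves intact-peptide detection and irreversibly denatures most enzymes, which freezing merely idles. Have one person dissect while the other runs a conductive heat stabilizer. Keep your one-minute start, treat all fourteen fresh brains at 95 °C, and then freeze them for storage at −80 °C.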